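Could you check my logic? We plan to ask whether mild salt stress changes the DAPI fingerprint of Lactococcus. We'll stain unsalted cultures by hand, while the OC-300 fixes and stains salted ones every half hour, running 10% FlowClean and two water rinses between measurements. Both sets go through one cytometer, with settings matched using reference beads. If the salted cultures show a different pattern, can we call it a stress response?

Detector drift is the obvious objection, but your beads cover that.

What bothers me is that only one group is prepared in reused, freshly cleaned chambers. An agent that strips biological matter from walls can also act on a specimen, should any outlast the rinse. When just one group meets it, its effect is credited to the treatment.

Your salted cells will follow a mixture of protease and detergent through the sampler, and your controls won't incubate there at all. At 10%, as at full strength, FlowClean can alter DAPI fingerprints after two rinses, probably through lingering droplets. Species may differ in susceptibility, so I can only suspect it for your strain. Still, you could get a convincing difference even if salt did nothing, and so you couldn't call it stress.

Bring the cleaner down to 1%, using 5 mL in 495 mL of ultrapure water. After every measurement, send it through everything the sample touches, including the line to the cytometer, and rinse twice with ultrapure water. Confirm that an unsalted culture looks the same prepared this way as by hand, then put both groups through the sampler. Expect about 1–4% carryover even so, and don't interpret a faint cluster that was abundant in the preceding sample.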